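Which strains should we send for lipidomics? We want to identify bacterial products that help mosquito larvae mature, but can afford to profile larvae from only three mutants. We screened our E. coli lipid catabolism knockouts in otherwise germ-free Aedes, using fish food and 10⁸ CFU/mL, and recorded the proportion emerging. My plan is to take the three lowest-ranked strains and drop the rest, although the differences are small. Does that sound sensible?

Rescreen before choosing, or you may pay to profile noise. Dense inocula can conceal useful pathways, probably because the added cells already contain what larvae need. Repeat with washed mutants and parent at about 10³ CFU/mL, where bacteria must grow from the diet, keeping 10⁸ alongside. Make sure the parent still supports development. Plate water over time and fourth instars, then choose mutants that yield fewer adults while multiplying and colonising normally. Collect your lipidomics samples at that low dose too. The evidence covers only fatty acid degradation, so let the rescreen decide for each gene.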